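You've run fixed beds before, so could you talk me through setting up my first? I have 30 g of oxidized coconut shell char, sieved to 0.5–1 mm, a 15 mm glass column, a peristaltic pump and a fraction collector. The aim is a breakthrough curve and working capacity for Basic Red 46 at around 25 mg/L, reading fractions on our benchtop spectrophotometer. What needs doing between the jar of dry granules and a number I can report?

Start with about 5 g, leaving plenty for repeats.

- Wash until pH is steady, dry, weigh and soak overnight to expel air.
- Compare dye spectra in soak water and clean water at matched pH. Harsh nitric acid oxidation can leave brown leachate that seems to bind some dyes. Blanks can't correct a shifted peak, so you'd need another validated method, such as HPLC.
- Slurry pack between glass wool plugs, record the height (roughly 6 cm), and keep it submerged.
- Pump water upward at a measured 2 mL/min, then switch to dye at fixed pH.
- Collect 10 to 20 mL fractions, reading against standards near 530 nm. Breakthrough is 5% of feed concentration, and exhaustion is 95%.

For working capacity in mg/g, integrate feed minus outlet concentration over litres passed until breakthrough, subtract dye held in the voids and tubing, and divide by dry mass. Report flow, bed height and cutoff alongside it.

Runs can last days, so prepare 3 L of feed daily. If dye appears immediately, halve the flow.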